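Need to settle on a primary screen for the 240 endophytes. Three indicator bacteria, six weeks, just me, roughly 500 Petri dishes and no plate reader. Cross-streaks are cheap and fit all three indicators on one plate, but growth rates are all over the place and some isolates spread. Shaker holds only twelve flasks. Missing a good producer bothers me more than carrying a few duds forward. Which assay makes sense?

Use agar plugs, which let each isolate grow at its own pace, give spreaders little time to interfere and need no shaker.

1. Grow one isolate per plate (240 dishes), in staggered batches.
2. Cut 6 mm plugs once growth is established, and again a week later.
3. Place them on separate Mueller-Hinton lawns of each indicator (0.5 McFarland), nine per plate. Both rounds take about 160 dishes, leaving 100 for retests, sterile plugs and antibiotic controls.
4. Refrigerate for two hours to allow diffusion, incubate overnight and keep anything with a halo.

Save the shaker for confirming hits. For very slow growers or doubtful negatives, extract the remaining agar and test it concentrated on discs, which catches weaker producers.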